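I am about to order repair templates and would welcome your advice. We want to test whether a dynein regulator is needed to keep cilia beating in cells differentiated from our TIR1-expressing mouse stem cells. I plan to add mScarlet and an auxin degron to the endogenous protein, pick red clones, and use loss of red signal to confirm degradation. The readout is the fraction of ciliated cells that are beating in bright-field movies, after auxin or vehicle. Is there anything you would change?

Leave out mScarlet. Your movies do not use it, and it could impair the regulator enough to stop cilia in the vehicle group. Auxin might then remove the protein perfectly without changing your score.

Build the template with a linker, a minimal degron and a short epitope such as HA. Since the target will no longer glow, enrich with a separately expressed drug marker, then clone and genotype. Choose the auxin exposure from an HA immunoblot time course in differentiated cells.

Next, film the untagged parent and the tagged line side by side, with and without auxin, across at least three independent differentiations. Keep scoring the fraction beating, since the cilia that still move may look normal.

First calculate 1 − (tagged vehicle/untreated parent). This should be near zero, and auxin should not affect the parent. Your result is then 1 − (tagged auxin/tagged vehicle).

Support for smaller tags comes from limited evidence, so do not skip that check. If the baseline is low and auxin adds nothing, relocate the tag or use an independent perturbation.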